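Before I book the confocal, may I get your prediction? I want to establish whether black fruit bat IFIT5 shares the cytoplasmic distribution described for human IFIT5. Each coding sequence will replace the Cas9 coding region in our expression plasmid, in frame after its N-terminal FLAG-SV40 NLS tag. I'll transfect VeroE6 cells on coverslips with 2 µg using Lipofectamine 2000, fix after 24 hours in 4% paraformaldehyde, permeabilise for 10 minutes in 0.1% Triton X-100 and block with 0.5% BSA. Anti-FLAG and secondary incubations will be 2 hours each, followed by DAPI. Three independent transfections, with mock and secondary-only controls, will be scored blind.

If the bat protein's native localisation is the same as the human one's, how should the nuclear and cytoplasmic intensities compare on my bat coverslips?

I'd expect the nuclei to be brighter than the cytoplasm, probably clearly so, even if native bat IFIT5 is just as cytoplasmic as the human protein. The reason is the SV40 NLS left in your tag. It was put there to carry Cas9 into the nucleus, and replacing only the Cas9 coding region leaves it attached to IFIT5.

Could IFIT5 stay cytoplasmic anyway? The signal would have to be masked, or outcompeted by strong export or anchoring. Next to FLAG at the N terminus, it should be readily accessible to importins, which work perfectly well in VeroE6 cells, and 24 hours is ample time for import. At roughly 60 kDa, the fusion should also leak back out only slowly. Binding to RNA or cytoplasmic partners might hold some back, and very highly expressing cells may show more cytoplasmic signal, so I wouldn't put a number on the ratio.

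Does having the human construct alongside rescue the comparison? Unfortunately, it carries the same NLS, so it should shift into the nucleus too. The two could look identical whether or not their native distributions match. Your mock and secondary-only controls wouldn't flag this, because the staining would be real and specific, faithfully showing where the fusion protein went.

I'd hold off on the booking and remove the NLS from both constructs, leaving FLAG and a short linker. When you sequence them, check the other end too, since many Cas9 plasmids carry a second, C-terminal NLS. Your transfection, staining and blind scoring can stay as they are. With the corrected constructs, a shared native localisation should give you bright cytoplasm and comparatively dim nuclei for both proteins.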